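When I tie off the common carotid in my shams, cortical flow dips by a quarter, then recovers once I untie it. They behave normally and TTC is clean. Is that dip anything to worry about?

No, that dip is expected. Tying off one common carotid reduces inflow on that side, and the circle of Willis makes up most of the difference. Flow at about 75% of baseline is far above the 20–30% you aim for during MCA occlusion, and full recovery, normal behaviour and clean TTC are just what a good sham should show.

Carry on as you are, keeping the shams matched to your stroke animals:

- Use the same duration of carotid ligation and anaesthesia, with the same temperature control.
- Finish with the carotid in the same state, so if it stays tied in the stroke group, leave it tied in the shams too.
- Take the Doppler baseline before tying in both groups so the percentages are comparable.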